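How can a protein be nuclear in a photograph and soluble on a blot? I've been reading about YAP1, a gene regulator that grips chromatin so lightly that it washes off during fractionation unless crosslinked first. Histone controls stay put and give no warning. What I take from this is that an extract underreports whatever is easiest to dislodge.

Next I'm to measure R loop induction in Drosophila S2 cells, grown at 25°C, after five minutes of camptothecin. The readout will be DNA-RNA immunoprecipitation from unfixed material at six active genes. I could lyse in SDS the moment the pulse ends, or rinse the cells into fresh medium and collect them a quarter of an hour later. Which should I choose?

My hybrids face extraction just as YAP1 faces fractionation, and the drug may make them easier to lose. In human cancer cells, SDS turns trapped topoisomerase I complexes into permanent nicks, probably freeing nearby RNA to unwind. If flies behave likewise, instant lysis could have me calling responsive genes unresponsive.

My material stays unfixed, so the stabilising has to come from DNA resealing before lysis. I'll take the second route, with 15 drug-free minutes at 25°C for treated and vehicle cells alike. Since the benefit is only a suspicion in these cooler cells, I'll compare it with immediate lysis, looking for larger gains, and measure protein-linked DNA to find the shortest recovery that returns it near baseline.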